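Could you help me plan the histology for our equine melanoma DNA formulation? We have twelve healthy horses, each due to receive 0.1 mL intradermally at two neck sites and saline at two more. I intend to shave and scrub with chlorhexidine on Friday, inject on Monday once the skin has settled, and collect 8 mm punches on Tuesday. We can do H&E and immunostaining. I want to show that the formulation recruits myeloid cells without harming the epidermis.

Change Friday's preparation first. Horse skin can remain microscopically ulcerated four days after shaving and scrubbing, even when it seems to have settled. Your saline sites could then be too damaged to reveal an epidermal effect.

1. Clip gently before injecting, scrub as little as asepsis allows, and postpone shaving until immediately before Tuesday's biopsies. You still get easier sectioning, with little time for inflammation to arise.

2. Pilot that routine. It is logical but untested, and the limited evidence does not tell us how often ulcers form, when they heal, or whether shaving or scrubbing is chiefly responsible.

3. Give all injection sites the same preparation and local anaesthetic. Collect two extra punches per horse, one from prepared, uninjected skin and one from untouched skin. Reserve some horses for vehicle alone, because a systemic response could raise counts at a treated horse's saline sites.

4. If any horses have already been shaved and scrubbed, expect focal ulcers with mixed perivascular dermatitis. Lymphocytes usually dominate, with macrophages around vessels and under ulcers. Neutrophils vary and can spread through the deep dermis. Saline sites may swell slightly.

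5. Score coded H&E sections separately for epidermis, papillary dermis and reticular dermis.

6. Add calprotectin staining, since routine scores may not separate DNA from saline. Average the positive myeloid cells over five random fields in each dermal layer, leaving out epidermis and hair sheaths because epithelium also stains. Subtract the saline mean from the treated mean within each horse. The reticular dermis is likely to show the clearest contrast.

7. Judge ulcers against the controls. Similar lesions at uninjected, saline and DNA sites implicate preparation, and only an excess implicates your formulation. If the controls are ulcerated and you find no difference, you can still report cell recruitment, but you must leave epidermal safety open.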